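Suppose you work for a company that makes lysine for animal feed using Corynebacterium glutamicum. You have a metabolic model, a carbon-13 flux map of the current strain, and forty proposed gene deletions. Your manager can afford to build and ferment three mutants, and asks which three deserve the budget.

Your ranking rests on predicted mutant states. If you find those by minimizing summed flux changes, as either form of MOMA does, bookkeeping helps spend your money. Triple a reaction's coefficients and its flux drops to a third, with identical chemistry. A promising mutant might now look dead.

So compare turnover, each metabolite's total production, where that three cancels. Split reversible reactions, then add coefficient times flux over each internal metabolite's producers. For every deletion, find the feasible steady state with the smallest total absolute turnover change. Then rank the growing mutants by lysine output.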